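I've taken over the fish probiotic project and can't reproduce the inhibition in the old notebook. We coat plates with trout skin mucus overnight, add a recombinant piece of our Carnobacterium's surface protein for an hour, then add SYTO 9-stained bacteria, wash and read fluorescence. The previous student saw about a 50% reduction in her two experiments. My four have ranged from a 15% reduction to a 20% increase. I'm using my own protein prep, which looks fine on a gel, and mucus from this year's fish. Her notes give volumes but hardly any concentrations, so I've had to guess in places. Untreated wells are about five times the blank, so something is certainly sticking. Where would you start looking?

I'd start with the protein concentration, since you've had to guess it and your results look like scatter around no effect. Try 0, 1, 10, 30 and 100 µg/mL against bacteria at OD600 0.05, 0.2 and 0.5, in quadruplicate, with matched buffer controls and an unrelated protein at the top dose. Meanwhile, ask the previous student for her prep yields and search the freezer for her protein and mucus.

These are the causes I'd consider, in order:

- There may be too little competitor for the available sites, or too many bacteria. If inhibition appears in the titration, use those conditions. Also standardise the mucus, starting near 0.1 mg/mL protein, since a heavy coat takes more blocking.
- Your protein may be inactive, as a gel says little about folding. Check that it binds mucus-coated wells better than BSA-coated ones, using an antibody to its tag. If it binds poorly, or increases attachment at high doses, make a fresh prep and remove aggregates by size exclusion.
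- This year's mucus may carry less of the receptor. Crossing old and new protein with old and new mucus is the quickest test, if any survives. Otherwise, compare several fish, then freeze one pool in single-use aliquots.
- The signal may be bacteria sticking to plastic, which five times blank doesn't exclude. Compare mucus, bare and BSA-only wells, and add a blocking step if bare plastic binds as well as mucus.

Harvest the bacteria at the same growth phase and temperature each time, because adhesin expression can shift. Wash away free SYTO 9 too, since it stains DNA in mucus. Adding the final wash supernatant to a mucus well will reveal any carryover.

If your protein binds mucus to saturation and still doesn't inhibit, compare treated and untreated wells under the microscope. A fragment that self-associates might bridge to the same protein on the bacteria and mask inhibition, so if only treated wells have clumps, try blocking with a different protein that binds the same receptor, if one is known. Otherwise, other adhesins may be compensating, and her two experiments may have overestimated the effect. Protein-coated fluorescent beads would then test your protein's adhesive role more directly.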